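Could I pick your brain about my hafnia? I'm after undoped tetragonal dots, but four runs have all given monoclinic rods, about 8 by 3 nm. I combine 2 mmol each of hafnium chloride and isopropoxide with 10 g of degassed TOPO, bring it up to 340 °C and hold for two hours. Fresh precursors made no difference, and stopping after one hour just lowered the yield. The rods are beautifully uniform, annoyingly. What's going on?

The likeliest cause is heating everything up together, which normally gives monoclinic rods. Add the precursors to TOPO that is already at 340 °C instead. Crystals probably nucleate during the ramp, where growth along one axis is favored. Hot addition skips that window and gives small, rounded crystals whose surface energy stabilizes the tetragonal phase. Fresh precursors or a shorter hold wouldn't change how they nucleate.

I'd try the following, in order.

1. Mix the same amounts of dry precursors in a glovebox and seal them in a transfer vessel that fits your flask. Heat the TOPO alone under argon to 340 °C, measured in the liquid. Stir hard and tip the powder in all at once against an argon counterflow. Use a shield, an air condenser and a line vented into the hood, since flammable, corrosive vapors can evolve quickly. Start with your two-hour hold, then cool to about 80 °C and wash with acetone. A fast ramp isn't a dependable substitute.

2. For slightly smaller tetragonal dots, add at 390 °C, though TOPO degrades up there. Halving both precursors might also limit growth, but this is less certain, because dilution can slow nucleation.

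3. Change the chemistry if rods persist. Hafnium alkoxides heated in benzylamine or oleylamine are worth screening for small particles with tetragonal or cubic-like patterns. Benzyl alcohol and triphenylphosphine oxide usually give monoclinic material, so I'd skip them.

Take aliquots at about 5, 15, 30 and 60 minutes to refine the hold. Tetragonal hafnia has a main reflection near 30 degrees with copper radiation, while monoclinic has a pair near 28.3 and 31.7. At this size the pair can merge into one misleading hump, and cubic looks much like tetragonal, so fit the whole pattern or use pair distribution function analysis.

Expect dots of roughly 4 nm. If the aspect ratio is 2 or more, check the temperature during addition. Keep the TEM dose low, since the beam can turn the dots monoclinic, and recheck the phase after ligand removal or annealing, as it may not survive.

I'd give this three or four runs. If phase matters more than composition, zirconium-rich alloys or roughly 10 percent yttrium are dependable fallbacks, although yttrium can take you to cubic.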